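Irradiating soil is meant to empty it of life, so that every colony later grown from it can be credited to an added strain. Resistant bacteria can survive even heavy doses in dry soil, however. After rewetting they may multiply and swell the count.

An inducible gene is likewise meant to do nothing until triggered. Yet plant cells carrying one for making the hormone auxin can express enough without inducer to boost their growth. Measured against that baseline, induction seems useless. In both cases a supposed zero holds a remnant, which multiplication or a sensitive response makes important.

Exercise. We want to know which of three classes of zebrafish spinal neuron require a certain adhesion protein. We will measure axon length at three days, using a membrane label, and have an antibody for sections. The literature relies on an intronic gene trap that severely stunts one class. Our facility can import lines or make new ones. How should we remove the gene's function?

Solution. The familiar tool obstructs something without taking it away, and whatever gets past may satisfy the less demanding cells. The trap is our irradiation or uninduced switch, correctly spliced RNA is the remnant, and a neuron needing little protein would respond as the plant cells do. Its axon would grow normally, making a shared requirement look selective. Unlike bacteria, leftover transcripts won't multiply into view if we wait, so we need a comparison with true absence.

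For this fish, that is only a suspicion. But a severe phenotype doesn't establish a null: the mouse Sema6a trap spares a retinal cell type that deletion affects, probably through residual function.

Make a heritable deletion that disrupts the coding sequence early, outcross it, and intercross carriers. Confirm protein loss by western blot with a validated antibody. Measure all three classes against wild-type siblings, keeping heterozygotes separate. Before accepting that any unstained class lacks the protein, image whole cells and check expression across development by tagging or single-cell sequencing.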